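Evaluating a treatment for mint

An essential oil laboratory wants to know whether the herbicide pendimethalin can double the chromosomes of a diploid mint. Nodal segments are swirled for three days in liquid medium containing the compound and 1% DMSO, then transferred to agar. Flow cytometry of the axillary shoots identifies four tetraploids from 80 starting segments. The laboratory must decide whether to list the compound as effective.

These counts cannot settle the matter. Agitation in liquid with solvent can give tetraploids and mixoploids without any drug, even from axillary buds of diploid plants. Evidence for this is sparse and the rate in mint must be measured, but a background of a few percent would explain the whole yield.

Repeat the treatment alongside segments of the same clone given identical DMSO, agitation, exposure time and subcultures, omitting only the herbicide. Make the groups equally large. Zero polyploids among n shoots puts the 95% upper limit near 3/n, so excluding a 5% background requires about 60 screened shoots. Check untreated stock for existing mixoploidy too.

Most importantly, put the control shoots through the cytometer exactly as you do the treated ones. Take one shoot per survivor, and tally tetraploids, mixoploids and octoploids separately. Express tetraploid yield per starting segment and per survivor, subtract the control yield, give a confidence interval, and apply Fisher's exact test.

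Until then, record that tetraploids were recovered and that the compound's contribution is unknown.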